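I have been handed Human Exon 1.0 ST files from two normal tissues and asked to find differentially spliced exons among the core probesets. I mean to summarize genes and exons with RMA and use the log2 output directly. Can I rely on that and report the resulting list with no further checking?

For removing the expression-linked skew, yes, I can. I avoid the IterPLIER/PLIER artifact in which about 90% of significant exons in up-regulated genes appear skipped and about 95% in down-regulated genes appear included. But a balanced list can still contain wrong calls, and RMA has no demonstrated advantage exon by exon.

I will use RMA, verify that exon-minus-gene log2 change correlates with gene change within about 0.1 of zero, and see that calls are roughly balanced in both gene directions. Then I will run RT-PCR before reporting any event as real.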